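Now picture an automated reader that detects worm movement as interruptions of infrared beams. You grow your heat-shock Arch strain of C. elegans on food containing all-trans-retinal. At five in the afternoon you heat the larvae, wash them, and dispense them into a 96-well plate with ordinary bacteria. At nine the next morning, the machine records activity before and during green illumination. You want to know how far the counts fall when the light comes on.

They will probably hardly fall, because you removed the retinal before the protein arrived. Free retinal seems to last only about six hours, and Arch needs about twelve to work fully. So put retinal in the wells overnight. If the wells must stay plain, feed the worms retinal for twenty-four hours after heating and then dispense them, since loaded Arch lasts another day. If you forgot, feed for three hours and retest. These timings are approximate and come from plates, so check them against always-fed and never-fed wells.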